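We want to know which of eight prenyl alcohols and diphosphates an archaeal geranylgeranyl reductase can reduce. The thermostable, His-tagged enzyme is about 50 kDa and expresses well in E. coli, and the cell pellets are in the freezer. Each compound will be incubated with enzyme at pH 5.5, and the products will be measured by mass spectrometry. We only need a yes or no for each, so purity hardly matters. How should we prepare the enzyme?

Most people would heat the lysate and keep the supernatant. To see why that falls short, consider how the signal arises. At a given substrate concentration, early product formation is roughly:

product = turnover rate × time × enzyme added × fraction remaining soluble and active.

Zero product implies a rejected substrate only if that last fraction is substantial. Heating selects for solubility near neutral pH, but the fraction that counts is set at pH 5.5, where heat-enriched reductase can largely precipitate. An accepted substrate then looks inactive.

The preparation must therefore preserve solubility in acid, as unheated metal-affinity purification does for this enzyme. Bind clarified lysate to cobalt resin and wash with neutral buffer. Acidic elution lowers recovery, so elute at pH 7.4 in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. Add 100 mM succinate, pH 5.5, only when assembling reactions.

The evidence is thin and the cause unproven, so check the fraction yourself. Hold an aliquot under full assay conditions, centrifuge, compare supernatant and pellet by SDS-PAGE, and confirm turnover of a known substrate.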